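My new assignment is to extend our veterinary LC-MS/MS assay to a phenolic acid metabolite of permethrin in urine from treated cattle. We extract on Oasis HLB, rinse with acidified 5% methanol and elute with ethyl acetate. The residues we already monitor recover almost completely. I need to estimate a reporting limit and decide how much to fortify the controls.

A reporting limit borrowed from our other residues could be ten times too optimistic. Under these conditions, HLB can lose roughly nine tenths of a phenolic acid while sparing other compounds. I have no evidence for cattle urine, so I'll compare HLB with Plexa, running blanks and fortifying pooled urine in triplicate before and after extraction. Recovery is 100 × before area / after area. I'll include every residue, since polar neutrals can suffer on Plexa instead. Fortification levels can wait until I have chosen the sorbent.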